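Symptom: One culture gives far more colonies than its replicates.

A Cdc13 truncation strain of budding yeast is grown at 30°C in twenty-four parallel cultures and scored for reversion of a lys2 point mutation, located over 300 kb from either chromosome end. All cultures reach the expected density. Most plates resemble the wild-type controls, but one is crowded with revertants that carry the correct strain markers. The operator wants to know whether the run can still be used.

The reporter is over 300 kb from a telomere. Healthy-looking capping mutants can harbour cells with long, hypermutable single-stranded tracts, but the effect is expected to fade around 90 kb inward, far short of this locus.

Treat the crowded plate as an ordinary jackpot, in which an early revertant left many descendants. Keep it and use the median, since a mean would be inflated. Calculate rates from μ = f/ln(Nμ), with f the revertant frequency and N the final cell count, and report the median's 95% confidence interval. The run is usable.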